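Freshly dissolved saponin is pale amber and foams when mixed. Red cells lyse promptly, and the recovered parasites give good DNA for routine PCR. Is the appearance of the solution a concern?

No, that's how saponin normally looks. It's a plant extract, usually from Quillaja bark, and its solutions range from nearly colourless to amber depending on concentration and purity. It foams because it's a surfactant. Prompt red cell lysis and DNA that amplifies well show that it's doing what you need, so carry on with your current protocol.

Swirl or invert it to keep the foam down, since bubbles make pipetting less accurate. Solutions can support microbial growth, so either keep making it fresh or filter-sterilise a stock and freeze aliquots at -20°C. Replace any stored solution that turns cloudy or shows growth.

It's worth noting the lot number, because potency varies between batches and colour won't tell you how strong one is. When you next restock, compare old and new on a split sample before the old bottle runs out.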